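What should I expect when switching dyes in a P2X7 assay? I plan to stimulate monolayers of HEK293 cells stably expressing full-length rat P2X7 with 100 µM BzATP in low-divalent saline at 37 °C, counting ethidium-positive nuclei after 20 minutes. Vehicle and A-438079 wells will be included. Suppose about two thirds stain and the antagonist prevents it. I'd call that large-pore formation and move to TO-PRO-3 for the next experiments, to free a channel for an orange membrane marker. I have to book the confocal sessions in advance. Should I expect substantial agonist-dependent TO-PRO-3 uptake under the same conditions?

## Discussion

Most people would expect TO-PRO-3 to follow ethidium. Full-length rat P2X7 is very effective at admitting dyes, 100 µM BzATP in low-divalent saline is a strong stimulus, and block by A-438079 would tie your staining to the receptor.

What could make the second dye fail? Ethidium is a singly charged cation of about 314 daltons, whereas TO-PRO-3 is doubly charged and a little over 400, so the pathway might discriminate between them. However, YO-PRO-1, a standard P2X7 permeant, is also doubly charged and about 375 daltons. TO-PRO-3 is a close relative that is mainly longer rather than wider, so slower entry seems more plausible than exclusion.

TO-PRO-3 is also used to report pannexin 1 opening in apoptotic cells, which raises the possibility that it needs a channel your HEK293 cells might express poorly. But passing through pannexin doesn't imply requiring it, and P2X7 can conduct cationic dyes itself. Even with somewhat slower entry, twenty minutes of accumulation on nucleic acids should give a readable signal. The dye does bleach readily, though that is manageable for an endpoint count.

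So yes, I'd expect substantial agonist-dependent, antagonist-sensitive uptake, and I'm reasonably confident of it, although the positive fraction needn't be exactly two thirds. Book the confocal sessions, carry over your vehicle and antagonist wells, and keep the far-red laser power modest.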